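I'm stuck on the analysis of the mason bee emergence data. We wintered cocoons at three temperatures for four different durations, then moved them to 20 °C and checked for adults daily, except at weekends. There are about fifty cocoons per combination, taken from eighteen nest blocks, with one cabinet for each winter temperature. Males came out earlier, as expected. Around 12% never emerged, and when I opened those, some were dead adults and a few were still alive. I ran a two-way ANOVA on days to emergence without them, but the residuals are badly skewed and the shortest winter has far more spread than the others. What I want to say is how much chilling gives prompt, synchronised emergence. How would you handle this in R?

I'd use an interval-censored survival model that lets both timing and spread depend on treatment. That handles the skew and weekend gaps, and the extra spread after the shortest winter is part of your result, since too little chilling typically makes emergence late and ragged.

Give each bee a lower bound (last check before emergence) and an upper bound (first check after), so Monday's bees span Friday to Monday. Those still alive inside are right-censored at the day you opened them. Analyse deaths separately with a binomial model in lme4, and leave out any parasitised cocoons or bees that died before wintering.

In brms, fit brm(bf(lower | cens(cens, upper) ~ temp * duration + sex + (1 | block), sigma ~ temp + duration), family = lognormal(), data = d), with temperature and duration as factors. Code cens as "interval" or "right", fill upper with the lower value for right-censored bees, and replace any zero lower bounds with a small positive number. Sex the unemerged bees too, or they will be dropped. Keeping sex in the model stops the gap between males and females from looking like poor synchrony. For a quicker version, use survreg from the survival package with Surv(lower, upper, type = "interval2"), upper set to NA for censored bees, and strata(duration) to allow different spreads. Check either fit against the observed cumulative emergence curves.

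For each combination and sex, report median days to emergence, the days between 10% and 90% emergence, and the percentage emerging alive, all with intervals. Decide what counts as good enough, for example a median under a week and a window under five days, and pick the shortest winter that meets it without reducing survival. Long, warm winters can give prompt emergence while draining fat reserves.

With one cabinet per temperature, temperature is confounded with cabinet, so say so and rest your strongest claim on duration within each cabinet.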